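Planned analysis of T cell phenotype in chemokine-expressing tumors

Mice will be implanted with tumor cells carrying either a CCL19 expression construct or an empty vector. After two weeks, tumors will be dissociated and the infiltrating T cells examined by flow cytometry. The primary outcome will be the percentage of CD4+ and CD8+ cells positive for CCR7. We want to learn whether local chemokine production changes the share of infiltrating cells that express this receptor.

The standard analysis would stain each digest once and equate CCR7-negative events with cells lacking the receptor. That would misclassify any cell whose receptor is hidden by ligand. In inflamed mouse lymph nodes supplied with extra CCL19, bound chemokine reduces T cell staining with clone 4B12, and a short acid wash largely abolishes the difference from controls. We will treat the same effect in tumors as possible but unproven. Because results also differ between laboratories, the check is built into our design.

1. Each suspension will be divided into two equal aliquots.
2. One will receive 0.2 M acetic acid with NaCl. The method specifies 0.5 mM salt, whereas 0.5 M is conventional, so we will fix the concentration from an established stripping protocol. Exposure has not been optimized, and we will start with 15–60 seconds on ice.
3. The other will receive neutral buffer with the same timing, temperature and spins, because internalized CCR7 could return to the surface during handling.
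4. Both will be returned to neutral buffer, Fc-blocked for 10 minutes at room temperature, and stained for CD4, CD8 and CCR7, with isotype controls.
5. We will record viability and cell yield, since the wash's effects on them are unknown. If acid reduces CCR7 staining in empty-vector samples, we will shorten the exposure.
6. For each subset, we will calculate the empty-vector minus CCL19-tumor difference in percent positive, separately for each wash, with the mouse as the unit of analysis.

Both differences will be reported with confidence intervals. If masking operates here, acid will raise the CCL19 group toward the empty-vector group and the neutral wash will not, and we will report that recovered portion as masking. Our conclusion about the share of cells expressing surface CCR7 will rest on the difference that remains after acid.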